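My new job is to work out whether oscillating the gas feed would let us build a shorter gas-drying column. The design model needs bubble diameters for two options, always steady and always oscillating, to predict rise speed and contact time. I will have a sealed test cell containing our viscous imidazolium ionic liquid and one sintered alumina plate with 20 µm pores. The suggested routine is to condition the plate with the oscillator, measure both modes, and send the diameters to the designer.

The conditioning step is what worries me. It would be fine if I were reporting only continuous oscillation, but the always-steady column will never see a pulse. In a cell like ours, steady diameter can be about a third lower after oscillation, whatever the cause turns out to be.

The model would magnify that error. For small bubbles in viscous liquid, rise speed scales roughly with diameter squared. Entering two thirds of the proper diameter gives less than half the proper speed. The steady option would look too good, and we might reject a useful oscillator.

I need a clean, dry plate, with no pulsing during setup. I'll run steady gas until size levels off and record every baseline, then measure oscillation at equal outlet flow. Afterward I'll measure steady flow again and file it separately with the time since switching, since it would be the comparator for an on-off design.

Between repeats I'll drain, clean, dry completely and confirm the starting size. For the always-steady option, I'll send only diameters recorded before oscillation.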